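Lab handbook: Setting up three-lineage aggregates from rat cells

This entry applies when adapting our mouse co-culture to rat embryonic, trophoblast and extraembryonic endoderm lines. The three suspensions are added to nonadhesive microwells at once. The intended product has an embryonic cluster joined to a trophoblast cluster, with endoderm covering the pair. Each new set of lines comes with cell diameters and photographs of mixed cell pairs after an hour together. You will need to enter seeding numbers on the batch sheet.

1. Compare contact angles for all three unlike pairings. Wider angles suggest tighter binding, and rat cells may rank differently from mouse cells.

2. If endoderm binds embryonic cells more tightly than trophoblast does, keep endoderm scarce. Seeding generously for a good coat can let it enclose the embryonic cluster and block trophoblast, with no change in anyone's adhesion.

3. Fix the embryonic input at six cells and trophoblast at fourteen, then try 2, 4, 6 and 10 endoderm cells. In mouse aggregates, roughly five permit contact and ten can prevent it, but the limit probably shifts with available embryonic surface.

4. Stain every lineage on days 1 and 3. Early gaps are acceptable. Early enclosure is worrying because sorting, at least in mouse cells, largely ends within a day.

5. Enter a dose that gives touching clusters inside a shared coat by day 3. Coat continuity alone cannot show this.

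6. Verify the choice in a fresh batch. The mouse evidence is slight, labs disagree about it, and it may not carry over to rat cells.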